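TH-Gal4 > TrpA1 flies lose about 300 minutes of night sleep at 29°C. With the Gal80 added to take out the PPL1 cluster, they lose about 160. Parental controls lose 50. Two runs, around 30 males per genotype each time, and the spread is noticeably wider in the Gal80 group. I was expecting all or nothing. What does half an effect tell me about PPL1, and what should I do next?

Your best reading is that PPL1 contributes to the sleep loss and other TH neurons supply the rest. After subtracting controls, the effect falls from 250 to 110 minutes. That is plausible, since both PPL1 and PPM3 neurons have been linked to arousal, though clusters needn't add linearly.

The wider spread makes incomplete suppression the first thing to exclude. I'd work in this order:

- Plot individual flies by run. Two clumps suggest variable suppression or a segregating Gal80, while a shift between runs points to temperature or handling.
- Image about ten brains carrying the driver, Gal80 and UAS-GFP after the same 29°C exposure, with anti-TH staining. Count labelled cells in every cluster, since the Gal80 may also act outside PPL1.
- Repeat with a reporter included and dissect the best and worst sleepers. If residual PPL1 labelling tracks sleep loss, add a second Gal80 copy. A line made from another gene those cells express may also supply more Gal80, but image it with TH-Gal4 to see which clusters it covers. If PPL1 is consistently blank, the remaining effect probably lies elsewhere.
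- Activate PPL1 neurons directly with split-Gal4 lines to test sufficiency. This is also your fallback if the Gal80 stays patchy.

Calculate each fly's loss against its own baseline night, and compare the groups with and without Gal80 directly, including run as a factor. Add a Gal80 control lacking the driver, since genetic background can change the response to heat.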